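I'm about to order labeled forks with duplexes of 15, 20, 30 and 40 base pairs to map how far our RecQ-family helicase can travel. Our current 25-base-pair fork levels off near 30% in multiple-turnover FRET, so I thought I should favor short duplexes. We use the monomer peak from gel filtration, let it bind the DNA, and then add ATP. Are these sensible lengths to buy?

Hold the purchase until you have reversed the additions on your existing fork. Incubate enzyme with ATP and magnesium for five minutes and start with DNA, alongside your usual reaction at matched times and final concentrations. Binding DNA first can roughly halve the plateau, even with pure monomer, so 30% need not mean that the duplex is too long. This is known from one helicase, so check yours. If the plateau climbs, choose lengths around the new yield. Measuring distance per binding event will still require preloaded enzyme and a protein trap.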